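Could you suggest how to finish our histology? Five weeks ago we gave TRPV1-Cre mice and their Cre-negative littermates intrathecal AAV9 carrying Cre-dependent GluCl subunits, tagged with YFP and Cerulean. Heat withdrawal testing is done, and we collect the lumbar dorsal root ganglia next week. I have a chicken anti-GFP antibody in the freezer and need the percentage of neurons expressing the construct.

A quick antibody count would probably come out too low, because tagged channel can be too scarce to distinguish from background. Evidence for this is qualitative, so compare methods on neighbouring sections if you want to check.

Count by RNAscope in situ hybridisation, using an eGFP probe matching your tags and a neuronal costain. Process and image negative-control-probe sections identically. Score neurons as positive above that background's mean plus two standard deviations, sampling at least 300 per mouse. Measure leak in your injected littermates, and report the percentage containing either subunit's mRNA.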